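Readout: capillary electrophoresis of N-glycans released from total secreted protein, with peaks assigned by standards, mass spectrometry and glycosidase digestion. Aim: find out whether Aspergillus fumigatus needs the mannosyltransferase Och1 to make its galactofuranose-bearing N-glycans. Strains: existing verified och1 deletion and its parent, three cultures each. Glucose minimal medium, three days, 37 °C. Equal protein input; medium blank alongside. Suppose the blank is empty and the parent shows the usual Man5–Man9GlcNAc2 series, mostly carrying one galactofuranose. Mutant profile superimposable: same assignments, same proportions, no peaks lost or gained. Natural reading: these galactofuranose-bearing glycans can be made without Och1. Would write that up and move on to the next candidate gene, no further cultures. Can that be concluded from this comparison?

The claim is that these particular glycans can be made without Och1, so I need to know whether they could appear in the mutant profile without the mutant having made them.

I start with their source. Glucose minimal medium supplies no glycoprotein, and the empty blank excludes a background contribution. The mutant's inoculum carries the same verified deletion, so it brings no Och1 or parental product with it. The protein is therefore the work of cells lacking the enzyme.

Next the glycans pass through the Golgi, where another mannosyltransferase might substitute for Och1. That would matter if the claim were that Och1 normally plays no part. But a glycan made by a substitute is still made without Och1.

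After secretion, the proteins spend up to three days among fungal glycosidases and proteases. Mannosidases could trim larger structures and make the two profiles converge, so I wouldn't infer identical nascent glycans. Could that create the galactofuranose-bearing species misleadingly? Galactofuranose is added from a nucleotide sugar inside the secretory pathway, and trimming cannot supply it. Whatever processing follows also happens in a culture with no Och1. Lysis could add intracellular glycoproteins, but those too are the mutant's own.

Then come release and separation. Galactofuranose also occurs in galactomannan, O-glycans and glycolipids, and mass alone cannot distinguish galactose from mannose. Here, though, the assignments rest on standards and digestion as well as mass, and the GlcNAc2 core separates these peaks from such fragments. Very large or unreleased glycans might escape the readout, and a change on one minor protein could vanish in the total. Both limit what I could say about other structures, but neither undermines the ones observed.

Finally, matching proportions at equal protein input need not mean identical output per cell. The claim doesn't require that. It rests on the presence of the whole identified series in three mutant cultures, and an absolute requirement for Och1 would have removed it.

I'm satisfied that the conclusion follows. I would write that Och1 is not required to make the galactofuranose-bearing Man5–Man9GlcNAc2 glycans of secreted protein under these conditions, and move to the next gene without further cultures.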